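Dear Tomas,

A pass mark suited to conspicuous positives fails the real ones that stand out poorly. Consider searching bacterial extracts for proteins that bind a signalling nucleotide. Selective binders can score just under the threshold, probably because other proteins catch the probe and raise the background. Since only hits get further tests, they stay lost. Any screen scored by contrast carries this risk.

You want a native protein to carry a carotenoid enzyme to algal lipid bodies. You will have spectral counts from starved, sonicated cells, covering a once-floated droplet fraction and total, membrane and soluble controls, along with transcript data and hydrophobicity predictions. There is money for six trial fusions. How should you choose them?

An enrichment ratio would be your contrast score, with the controls supplying the background. In fractions this crude, even an abundant, authentic coat protein can be unenriched against all three, for reasons still unproven. Requiring enrichment could therefore remove a fine carrier. The nucleotide screen is repeated with a competitor, but you need only a second way onto the list.

Make that abundance. Divide each count by protein length, normalise to the sample's sum, and admit the top 10% of reproducibly detected proteins outright. Drop obvious contaminants and choose from the top, using enrichment to separate near ties but keeping a couple of unenriched candidates. Take no cutoff from the major droplet protein's ratio, and don't favour scarce proteins for induction or hydrophobicity. Check all six against a neutral lipid stain.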